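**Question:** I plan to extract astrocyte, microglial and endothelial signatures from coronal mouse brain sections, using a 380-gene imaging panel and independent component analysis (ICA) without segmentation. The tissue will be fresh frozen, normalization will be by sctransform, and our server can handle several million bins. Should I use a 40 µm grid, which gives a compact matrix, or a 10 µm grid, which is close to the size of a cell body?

**Best answer:** Most people would worry about memory on the finer grid, but your server has room for it.

What matters more is how little evidence each observation would hold. Any technique that discovers groups by seeing their members fluctuate together needs several members to turn up in the same observation. Slice the counts thinly enough and they mostly turn up alone, which probably explains why the groups come apart.

For you, the groups are the marker sets of each cell type. A 10 µm square usually catches just a piece of a cell, perhaps with one endothelial marker and none of its companions. You risk getting a collection of individual gene maps, and either missing a signature or mistaking its pieces for subtypes. The mixing in larger squares is less harmful than it sounds, because unmixing overlapping sources is what ICA does.

Start with 40 µm. In brain panels of this size, it still recovers all three of your scattered cell types as multigene signatures, while cell-sized bins can give many components with only one gene. To confirm the choice, run about 100 components at 10, 20, 30, 40, 60 and 90 µm, dropping bins with fewer than five transcripts. Convert each component's loadings to z-scores and count the genes with |z| ≥ 3. Plot the share of components with one such gene, and with three or fewer, against width. Keep 40 µm if it sits comfortably above the widths where those curves shoot up.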